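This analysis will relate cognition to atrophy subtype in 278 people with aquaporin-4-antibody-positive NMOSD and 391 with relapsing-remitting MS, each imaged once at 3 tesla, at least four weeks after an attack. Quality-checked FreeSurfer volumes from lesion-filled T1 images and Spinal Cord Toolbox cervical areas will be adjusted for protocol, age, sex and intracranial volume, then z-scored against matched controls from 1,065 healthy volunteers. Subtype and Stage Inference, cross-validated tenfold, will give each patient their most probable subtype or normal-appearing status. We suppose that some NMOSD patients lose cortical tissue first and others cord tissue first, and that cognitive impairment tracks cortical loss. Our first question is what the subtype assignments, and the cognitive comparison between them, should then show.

Because each assignment rests on one scan, we should consider whether a rescan would place the same patient elsewhere. Repeat measurements of large regional volumes and cervical area typically differ by roughly 1–3%, against a spread of roughly 7–10% among healthy people. Measurement error is therefore a few tenths of a z-score, whereas cortical-first and cord-first patients should differ by one or more units across several regions. Lesion filling and the interval after attacks limit artefacts, and established tissue loss rarely reverses. Nor is one pattern plausibly a passing stage of the other, since that would require an atrophied cortex or cord to regrow. Uncertain labels will mainly belong to patients with barely detectable or very widespread atrophy, and occasional swaps there would slightly weaken a cognitive difference rather than create one.

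If our supposition is right, the NMOSD assignments should therefore show a cortical-first subtype and a cord-first subtype, with similar sequences across cross-validation folds, alongside a normal-appearing group. The MS patients provide a comparison, although our hypothesis does not dictate their subtypes. Cord-first patients should have smaller cervical areas but relatively preserved cognition, closer to that of the normal-appearing group until later stages involve the cortex. Cortical-first patients should have the lower cognitive scores and more frequent impairment, with worse performance at higher inferred stages.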